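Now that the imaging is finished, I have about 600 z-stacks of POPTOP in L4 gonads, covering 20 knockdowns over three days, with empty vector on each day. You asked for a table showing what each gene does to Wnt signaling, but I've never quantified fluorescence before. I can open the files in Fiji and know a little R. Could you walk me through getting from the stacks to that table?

Label the table as effects on POPTOP, because these stacks alone can't tell Wnt activators from inhibitors. In the L4 gonad, even losing the activator LIT-1 can brighten the reporter, probably because POP-1 accumulates in nuclei.

Aim for one number per worm, expressed relative to that day's empty vector. Try this on ten stacks before writing a batch macro with Fiji's recorder.

First, make a spreadsheet of filename, gene, day and worm. Confirm that acquisition settings match, then, with gene names hidden, exclude wrongly staged, incomplete or saturated stacks.

In Fiji, use Image > Stacks > Z Project with Sum Slices, covering the tissue with the same number of slices each time. Outline the same anatomical region in every worm, ideally on DIC so that brightness doesn't guide you, and save the outlines in the ROI Manager. Measure its mean gray value and subtract the mean of a nearby nonexpressing region, avoiding the gut.

In R, join the measurements to your spreadsheet, divide each by that day's empty vector mean, and plot every worm by gene, colored by day. For statistics, average the log2 background-corrected intensities for each gene and day, then fit lm(value ~ gene + day) with empty vector as the reference. Raising 2 to each gene's coefficient gives its fold change.

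Your table should list gene, worms, days, fold change, 95% confidence interval and Benjamini-Hochberg adjusted p value. If each gene was imaged on only one day, report fold changes as preliminary and repeat the hits. Flag abnormal gonads too, since missing cells can mimic reduced signaling.

Before assigning hits a Wnt role, check GFP::POP-1 localization and a fate readout such as seam cell number. POPTOP's response varies with tissue and stage, so include a lit-1 mutant in your repeats to see which way it moves.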